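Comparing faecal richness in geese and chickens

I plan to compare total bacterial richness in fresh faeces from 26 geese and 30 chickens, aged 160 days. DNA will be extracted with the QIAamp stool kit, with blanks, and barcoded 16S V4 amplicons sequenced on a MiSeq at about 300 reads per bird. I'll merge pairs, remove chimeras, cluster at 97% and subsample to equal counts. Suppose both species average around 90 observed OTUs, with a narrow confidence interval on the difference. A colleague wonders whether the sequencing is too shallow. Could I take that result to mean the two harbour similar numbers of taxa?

Observed richness depends on how many taxa are present, how evenly they are represented and how many reads you examine. With 300 reads you can never see more than 300 OTUs, and you will usually see far fewer because common taxa take up most of the reads. A taxon making up 0.1% of the amplicons has only about a 26% chance of appearing, and one at 0.01% has about a 3% chance. Faecal communities commonly contain hundreds of OTUs, many of them this rare.

Your colleague's concern therefore bears directly on the conclusion. Finding 90 OTUs in 300 reads means an average of just over three reads per OTU. Given the uneven abundances typical of gut bacteria, many will have been seen only once, and the rarefaction curves will still be climbing. A bird with 200 taxa and one with 800 could both give about 90 if their common members had similar abundance distributions.

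Subsampling makes the effort equal, but it does not make the fraction missed equal. Geese and chickens differ in diet and digestion, so you cannot assume that they have similar numbers of rare taxa. The narrow confidence interval only shows that you have measured the difference at 300 reads precisely. Adding birds would narrow it further without revealing what each sample missed, and an estimator such as Chao1 would give only an unstable lower bound.

I would resequence the libraries to a few tens of thousands of reads per bird, remove error-derived OTUs and contaminants, check that the curves are flattening, and compare the species at matched coverage.

As it stands, you could report similar numbers of OTUs per 300 reads, but you could not conclude that geese and chickens harbour similar total numbers of taxa.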